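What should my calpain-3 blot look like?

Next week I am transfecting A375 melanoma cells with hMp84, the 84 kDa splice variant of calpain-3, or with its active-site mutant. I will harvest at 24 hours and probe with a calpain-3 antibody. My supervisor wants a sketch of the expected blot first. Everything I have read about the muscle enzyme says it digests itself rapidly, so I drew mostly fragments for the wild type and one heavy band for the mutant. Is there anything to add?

Best answer: Redraw both lanes with comparable, substantial 84 kDa bands and matching fragments, including one near 60 kDa. Make the mutant's fragments equal or somewhat lighter.

The mutation removes only self-cleavage. The cleavage sites remain available to other proteases, and this variant in melanoma cells need not autolyze as fast as the muscle enzyme. Similar lanes would not mean your mutation failed, and you should still expect essentially only the wild type to harm cells.

The evidence is qualitative and the other proteases are inferred, so compare fragment signal divided by fragment plus full-length signal in your own lanes.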